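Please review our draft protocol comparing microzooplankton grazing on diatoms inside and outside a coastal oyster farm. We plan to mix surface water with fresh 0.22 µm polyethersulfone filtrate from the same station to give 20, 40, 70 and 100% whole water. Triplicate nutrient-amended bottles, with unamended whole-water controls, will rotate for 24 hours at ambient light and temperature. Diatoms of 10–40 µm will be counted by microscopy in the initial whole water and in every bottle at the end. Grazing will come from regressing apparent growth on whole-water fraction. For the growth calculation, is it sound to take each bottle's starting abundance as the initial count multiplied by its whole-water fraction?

We are assuming that the filtrate contributes no countable diatoms and that the whole water delivers them in proportion to its volume. Let's take the filtrate first. Very small bacteria and viruses can pass a 0.22 µm membrane, but intact diatoms of 10–40 µm cannot, so there is no meaningful carryover to add to the starting abundance.

Could the whole water be distributed unevenly? Large cells and chains settle, so bottles filled from a standing carboy could start above or below their calculated values. Ordinary gentle mixing during filling deals with that, and remaining random differences will show up as scatter among our triplicates. Counting every bottle at the start would bring its own sampling error, especially at 20%, where cells are scarcest.

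Next, we use one initial count for the whole series, so any error in it reaches every bottle. Writing apparent growth over one day as ln(final count) minus ln(initial count) minus ln(fraction), we see that this error shifts every point equally. A count that is 10% too high lowers the intercept by about 0.1 per day and leaves the slope untouched. Our grazing estimate at each station is therefore protected.

The most plausible way we could still be misled is through the chemistry of the filtrate. Cells damaged during filtration can release inhibitory compounds, which would slow growth most in the dilute bottles and flatten the slope, perhaps differently inside and outside the farm. That is a general limitation of dilution experiments, usually kept small by gentle filtration, and nothing stated suggests a dense bloom or harsh handling. It would also act on growth during incubation, so measuring starting abundance directly would not correct it. Unequal nutrient supply is already addressed by our amendments and unamended controls.

We run little risk of biasing grazing by taking starting abundance as the initial count multiplied by the whole-water fraction, and we can go ahead with the calculation as drafted.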